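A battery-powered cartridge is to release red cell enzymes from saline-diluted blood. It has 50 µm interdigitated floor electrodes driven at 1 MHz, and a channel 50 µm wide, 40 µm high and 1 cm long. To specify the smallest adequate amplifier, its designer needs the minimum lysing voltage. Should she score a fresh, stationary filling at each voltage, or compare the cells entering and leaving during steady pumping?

Consider first whether the objects under test can move in response to the test. If exposure is uneven and drives them towards its minima, an undisturbed sample sorts itself into the safest positions. The experiment then measures how well those positions protect it.

In the cartridge, the driving force is negative dielectrophoresis, and the protected positions are the electrode centres. Stationary cells collect there, clear of the strong fields at the edges, and survive voltages that completely lyse cells swept along the channel. Fresh fillings would all do the same. The designer would specify an oversized amplifier or abandon a workable cartridge.

She should choose steady pumping, and treat the threshold as a function of speed. Mean speed is flow rate divided by cross-section, so 10 µL/hr gives about 1.4 mm/s and a transit time of 7 seconds. After checking that cells pass through unpowered, she applies the highest voltage for several transits. A setting succeeds if cells keep entering, vanish from the outlet without collecting on the electrodes, and reappear when the power is cut. She lowers it in 1 V steps until some survive, letting the chip cool each time and discarding runs that approach 50 °C. Faster flow demands more voltage, so she repeats the series at higher speeds and sizes the amplifier for the fastest the cartridge will use.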